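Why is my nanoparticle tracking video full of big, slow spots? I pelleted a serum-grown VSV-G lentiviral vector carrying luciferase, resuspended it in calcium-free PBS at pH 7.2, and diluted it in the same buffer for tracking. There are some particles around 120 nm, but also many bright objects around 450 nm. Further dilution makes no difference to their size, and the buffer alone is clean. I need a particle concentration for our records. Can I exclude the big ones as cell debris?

**Best answer:** Don't exclude them yet, because they may be much of your vector. VSV-G particles can stick together in neutral, calcium-free buffer despite their negative charge. Purification removes the serum proteins that disperse them, and the resulting 400-500 nm clusters survive dilution. Your software counts each cluster once, so you undercount virions even if you keep those tracks.

The most useful test is to raise the amount of serum per virion.

1. Record the vector, diluent and an identically processed mock harvest with fixed camera and detection settings.
2. Prepare several vector dilutions, each with a serum series from zero to 10%, counting any carried-over serum. Keep pH below 7.4 and standing times equal. If serum crowds the field, dilute just before recording, with matched blanks.
3. Compare large-particle concentrations and the ratio of large to small tracks. Clusters should decline most where serum is plentiful and vector is dilute. This count ratio is not interchangeable with a DLS intensity ratio.
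4. Confirm dispersal separately, since serum adds small particles of its own. Pass test aliquots through a 0.2 µm filter and assay p24 before and after. Dispersed vector should largely pass, whereas clustered vector can lose about half. For routine sizing, filter only the buffer.
5. Check whether anti-VSV-G antibody and magnetic beads remove the large objects, using control-antibody beads for comparison. Specific removal argues against unrelated debris.
6. If a 200 nm population appears in serum, test whether EDTA prevents it, and include virus-free medium. Calcium and alkaline pH can aggregate serum itself.

Report a concentration only after confirming dispersal and subtracting the matched background. If that background overwhelms the vector, report the PBS count as a lower bound on virions. These approximate sizes rest on one laboratory's DLS work, so let your own controls decide how well they carry over to tracking.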